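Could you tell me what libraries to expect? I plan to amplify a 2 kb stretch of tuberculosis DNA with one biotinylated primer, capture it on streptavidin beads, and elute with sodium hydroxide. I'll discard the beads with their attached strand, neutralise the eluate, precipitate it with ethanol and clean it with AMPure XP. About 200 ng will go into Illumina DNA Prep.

Input is what people usually fret about, but 200 ng is ample.

You are putting a denaturing step ahead of an enzyme that needs double strands. Treatments like that often leave more usable material than expected, as long as the necessary structure can persist or return. Tuberculosis cultures lysed in alkaline GenoLyse, then precipitated and bead-cleaned, can sequence about as well as CTAB extracts. The mechanism is unknown, and Xpert buffer doesn't share that success, but a whole-cell lysate does at least contain both strands.

Your eluate contains just one, because its partner goes out with the streptavidin beads. The duplex can neither persist nor re-form, so the textbook prediction holds, and you should expect little or no useful library. Put the ordinary purified, double-stranded PCR product into DNA Prep instead.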